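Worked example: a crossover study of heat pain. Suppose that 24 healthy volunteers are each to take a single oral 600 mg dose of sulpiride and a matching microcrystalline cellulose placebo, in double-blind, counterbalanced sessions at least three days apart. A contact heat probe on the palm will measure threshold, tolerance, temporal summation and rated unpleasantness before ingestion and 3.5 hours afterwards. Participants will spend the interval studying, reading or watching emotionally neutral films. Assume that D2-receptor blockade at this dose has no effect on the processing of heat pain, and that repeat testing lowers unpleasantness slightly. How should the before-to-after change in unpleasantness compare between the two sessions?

The obvious expectation is a similar small fall in both sessions, since both involve repeat testing and the drug adds no effect on pain processing.

Side effects could undo this if they revealed the sulpiride session and also created a consistent expectation of more or less pain. However, a single 600 mg dose usually produces little that healthy volunteers notice, and occasional drowsiness is hard to attribute after hours of quiet reading. A few correct guesses, by participants or experimenter, would barely shift the mean. Counterbalancing also spreads any order effect evenly.

Unpleasantness should therefore fall slightly and about equally under sulpiride and placebo, with no drug-by-time interaction beyond sampling noise.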